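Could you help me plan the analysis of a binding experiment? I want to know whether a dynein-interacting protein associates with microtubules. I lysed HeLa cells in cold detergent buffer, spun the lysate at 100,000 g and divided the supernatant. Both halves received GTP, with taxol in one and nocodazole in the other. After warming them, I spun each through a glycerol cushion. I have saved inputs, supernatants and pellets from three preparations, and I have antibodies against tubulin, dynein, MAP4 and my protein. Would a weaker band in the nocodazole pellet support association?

Yes, the ordinary reading applies here. It becomes unreliable when living cells are treated and then extracted on the dish. That residue includes nuclei, and nocodazole can raise its content of dynein, dynactin, BICD2 and LIS1, apparently by recruiting them to the nuclear envelope. Your first spin removed the nuclei before either drug was added, so you can analyse this as a standard co-sedimentation assay.

1. Bring each pellet to the volume of its original reaction in sample buffer. Load equivalent proportions of input, supernatant and pellet. Loading equal protein would exaggerate the sparse nocodazole pellet.
2. Probe for tubulin. It should be abundant in the taxol pellet and remain mostly soluble with nocodazole. If it does not, correct the polymerisation conditions before going further.
3. Probe for MAP4 and dynein as known binders. Both should favour the pellet containing microtubules, although residual ATP can reduce dynein recovery.
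4. Probe for your protein, keeping all signals within the linear range of detection.
5. Subtract the blot background and calculate the fraction pelleted as P/(P + S), where P and S are the pellet and supernatant signals. Check that their sum roughly matches the input.
6. For each preparation, subtract the fraction pelleted with nocodazole from the fraction pelleted with taxol. The nocodazole tube estimates how much sediments without microtubules, for example through aggregation. Report all three differences with their mean.
7. Stain cells for your protein and tubulin to see whether the association also appears there.

A consistently positive difference supports microtubule association. It does not establish direct binding, since dynein or another partner could provide the link, and testing that requires purified components. If there is no difference, weak binding remains possible, because loosely attached proteins can dissociate on their way through the cushion.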